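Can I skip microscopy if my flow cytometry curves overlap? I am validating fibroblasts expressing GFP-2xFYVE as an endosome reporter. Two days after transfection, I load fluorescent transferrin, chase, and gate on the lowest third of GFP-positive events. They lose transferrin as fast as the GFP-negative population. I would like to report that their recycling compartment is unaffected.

You still need images. Expressed 2xFYVE ties up PI3P and can mimic Vps34 inhibition, scattering Rab11a and abolishing the pericentriolar compartment. Transferrin exits at its usual speed anyway, apparently from early endosomes, so a cytometer misses the change. Your low gate offers no guarantee, as weaker expressers also lose central transferrin.

Load adherent cells with transferrin for 45 minutes, stain Rab11a and γ-tubulin, and take confocal stacks. Across GFP intensities, compare central clustering and transferrin overlap with untransfected, GFP-only and non-binding double C215S cells. Trust only expression levels that match those controls.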